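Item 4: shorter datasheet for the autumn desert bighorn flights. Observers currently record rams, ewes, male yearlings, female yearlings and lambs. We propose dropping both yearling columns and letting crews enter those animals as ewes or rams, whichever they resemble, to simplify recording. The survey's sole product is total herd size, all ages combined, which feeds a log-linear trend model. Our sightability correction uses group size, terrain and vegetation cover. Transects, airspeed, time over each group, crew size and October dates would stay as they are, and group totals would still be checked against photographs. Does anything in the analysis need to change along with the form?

A group of ten sheep containing three rams, four ewes, two yearlings and a lamb still sums to ten when the yearlings move into the adult columns. Yearlings might be a tenth to a fifth of the herd, so the ram and ewe counts could rise noticeably, and some young males will probably be entered as ewes. That would matter for sex ratios, lamb-to-ewe ratios or recruitment. Here the only product is the all-ages total, and even putting every yearling under the wrong sex changes that by zero.

The correction could carry the change into the estimate if it depended on group composition. Its inputs, though, are group size, terrain and vegetation cover. My group of ten is the same size, on the same slope and under the same cover on either form, so it gets the same detection probability and the same weight. The existing coefficients remain as applicable as they were before.

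I also wonder whether a simpler form could change how many animals are counted. A step of several percent would matter in a trend that may itself be only a few percent a year. The plausible route would be less circling, leaving fewer chances for a hidden sheep to emerge, but time over each group is fixed, as are airspeed, transects, crew size and dates. Observers may save a few seconds of attention, although that comes after the group has been found and is small beside the time spent searching. Whole groups going unseen should remain a much larger source of uncertainty.

That leaves a crew omitting or double-entering a yearling because its familiar column has gone. Such a slip would alter a group total by an animal or two, which is the kind of discrepancy the existing photograph check is there to catch. I therefore see no credible break in the series that would justify a calibration flight or an extra term in the trend model.

Nothing in the analysis needs to change. Use the shorter datasheet this October.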